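A marker earns the word "specific" in a limited survey, and populations outside that survey may carry it too. The G42 mouse line marks fast-firing inhibitory neurons in neocortex. Move your electrode to piriform cortex, and the labeled cells fire much more slowly, so your borrowed expectations are wrong.

Likewise, CD14 serves well for removing monocytes from a blood analysis. In human liver, some highly active T cells carry it too, and vanish through the same gate. Both labels cover more than their names suggest.

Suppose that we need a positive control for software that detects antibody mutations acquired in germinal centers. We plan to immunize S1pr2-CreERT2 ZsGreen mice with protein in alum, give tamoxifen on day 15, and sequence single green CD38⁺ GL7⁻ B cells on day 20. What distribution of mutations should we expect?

Again one marker certifies identity, and unexamined populations can come along. Our counterparts of the slow neurons and liver T cells are activated B cells that become memory outside germinal centers. Be prepared for a large, nearly unmutated group, which could make sound software look insensitive.

This driver can label such cells throughout the response, yielding about half of green memory. Results conflict across laboratories, so test for them. Antigen bait may enrich them, and isotype selection removes many legitimate cells. Add the Vav-tTA, tetO-H2B-mCherry division reporter, give doxycycline from day 12 for six days, and sequence bright and dim memory separately. The dim fraction should be more mutated. If so, use it as your control.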